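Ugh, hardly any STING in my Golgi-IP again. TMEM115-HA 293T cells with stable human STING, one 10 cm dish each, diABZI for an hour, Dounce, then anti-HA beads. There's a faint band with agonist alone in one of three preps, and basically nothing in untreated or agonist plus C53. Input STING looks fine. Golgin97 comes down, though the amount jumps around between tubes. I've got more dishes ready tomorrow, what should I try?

I'd spend tomorrow on untreated versus diABZI only, pooling two or three dishes per IP. Your variable Golgin97 suggests low, uneven recovery is the main problem.

1. Fix breakage and capture first. Dounce in cold, detergent-free KPBS with protease inhibitors until trypan blue shows about 80% breakage, then spin at 1,000 g for two minutes. Give equal protein 100 µl of magnetic anti-HA beads for 10 minutes, wash gently three times and elute in 40 µl of 1% Triton buffer.

2. You may be missing the peak, since STING moves on to endosomes. Compare 30 and 60 minutes at 1 µM diABZI, checking input pSTING to confirm stimulation.

3. STING may occupy membranes that TMEM115 captures poorly. Fix parallel coverslips and stain for STING, HA and GM130.

Save the pellet and unbound fractions, and blot them beside the eluate for HA, Golgin97 and STING. HA in the pellet suggests poor breakage or clumping, while unbound HA means poor capture. Good HA recovery without STING points to timing or compartment. If STING sits beside the HA signal, quantify recruitment by imaging instead.

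A blank untreated lane is expected because resting STING is in the ER. The C53 blank could be real, since adding it with diABZI can stop STING reaching the Golgi. That may not hold in your cells, so check on coverslips. Once agonist alone works reliably, try adding C53 at the Golgi peak and harvesting both arms shortly afterwards, normalising STING to recovered HA.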